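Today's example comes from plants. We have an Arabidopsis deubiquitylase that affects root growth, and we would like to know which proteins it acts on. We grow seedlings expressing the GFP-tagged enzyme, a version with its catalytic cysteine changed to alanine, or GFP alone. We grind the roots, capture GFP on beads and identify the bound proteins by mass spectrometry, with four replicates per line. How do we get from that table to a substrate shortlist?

Most of you would start by selecting proteins enriched in mutant over wild type, reasoning that an enzyme unable to cut cannot let go. Sometimes that works. But the alanine mutant can also lose a substrate that the normal enzyme recovers, probably because free ubiquitin lodges in its active site. Your filter would delete that protein.

So make two lists. Test wild type against GFP, then mutant against GFP, starting at twofold enrichment and a 5% false discovery rate. Keep everything on either list. Only then calculate log2(mutant/wild type), correcting for the amount of bait. Use that number to describe each hit. A protein that repeatedly appears with wild type alone is still a candidate substrate.

The evidence for this reversal is thin, and the plugging is inferred, so check your own root pulldowns with a ubiquitin blot. If strong bands at 8–17 kDa appear only with the mutant, move the wild-type-only proteins to the front. Then confirm their binding and test whether purified enzyme removes their ubiquitin.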